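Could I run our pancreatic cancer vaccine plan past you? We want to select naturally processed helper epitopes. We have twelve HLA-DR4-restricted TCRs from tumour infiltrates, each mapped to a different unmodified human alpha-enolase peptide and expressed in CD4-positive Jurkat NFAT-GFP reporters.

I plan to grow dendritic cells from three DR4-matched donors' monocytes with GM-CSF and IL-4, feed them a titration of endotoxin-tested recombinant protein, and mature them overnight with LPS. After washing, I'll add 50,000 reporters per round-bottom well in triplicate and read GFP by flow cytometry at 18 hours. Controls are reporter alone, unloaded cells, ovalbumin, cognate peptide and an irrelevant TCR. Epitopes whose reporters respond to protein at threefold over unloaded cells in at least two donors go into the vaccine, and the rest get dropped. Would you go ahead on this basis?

Your selection depends on a ratio, so I am thinking about what contributes to each side of it. Contaminants in the recombinant protein could alter the dendritic cells, but endotoxin testing, deliberate LPS maturation and the irrelevant TCR make nonspecific activation an unlikely explanation. LPS reduces antigen uptake, but you load first. Recombinant protein may lack tumour-associated modifications, which matters little here because these TCRs recognize unmodified peptides. Cognate peptide confirms that each donor's DR4 works with each reporter.

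The dendritic cells themselves do more than process what you feed them. They are human cells, and alpha-enolase is one of their abundant glycolytic enzymes. Their own protein can reach class II compartments through autophagy or uptake of dying neighbours, supplying exactly the sequences your TCRs recognize. Your unloaded cells may therefore already display the antigen.

That could turn the selection upside down. An efficiently processed epitope might activate its reporter without added protein, leaving little room for a threefold increase. A less efficiently presented epitope could have a quiet baseline and pass at high protein doses. Ovalbumin-fed cells contain the same endogenous enolase, and using three donors simply repeats the problem. Reporter-alone wells might reveal the raised baseline, but your rule would still discard the epitope. Washing will not remove peptides already bound to DR4.

I would not go ahead with the present rule. I am confident that it risks dropping naturally processed epitopes, although I cannot say how many of the twelve. I would make two changes. First, add dendritic cells with ENO1 knocked down early in differentiation, accepting them as a baseline only if enolase protein falls while viability and cognate peptide presentation hold up. Second, count either a response to added protein or an enolase-dependent response to unloaded cells as evidence of processing, treating a high baseline that persists after partial knockdown as unresolved instead of negative.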